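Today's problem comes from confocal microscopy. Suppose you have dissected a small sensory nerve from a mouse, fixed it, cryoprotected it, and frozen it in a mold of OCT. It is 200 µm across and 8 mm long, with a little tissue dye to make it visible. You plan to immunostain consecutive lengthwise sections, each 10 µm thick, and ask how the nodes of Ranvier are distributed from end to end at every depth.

How many sections will show the whole nerve? You might say twenty, provided you line up the block carefully. But you would be lining up the outside of the block, and nothing obliged the nerve to freeze parallel to that. Take the diameter, subtract the length times the tangent of the tilt, and divide by the section thickness. One degree over eight millimeters costs 140 microns, leaving you six sections. At a degree and a half, you have none.

So we let the cryostat make a flat surface, and then we put the nerve on it. That is the idea to remember.

First, freeze some plain OCT on the chuck and shave it until you have an unbroken platform larger than the nerve. Second, lock the head and draw a mark showing how the chuck is rotated. Change either setting and you lose your plane. Third, dig the nerve out of its block, keeping it cold and following the dye. Clean it well, because a lump underneath tips it again. Fourth, set it down so that it touches the platform everywhere. If it curves upward, let it soften just until it drops. Fifth, cover it sparingly with chilled OCT and freeze it straight away, before the platform can melt. Finally, back off the head, return the chuck to its mark, wait for the temperature to even out, and save sections from the first glimpse of tissue.

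Now watch what comes off. You want both ends arriving almost together. A short patch that wanders along the nerve means tilt, and disconnected islands suggest a bow.

The geometry is secure, but practical evidence is sparse, so stain a spare nerve handled each way and compare them. And if you only want cross sections, or your specimen is thick, expect little return for the trouble.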